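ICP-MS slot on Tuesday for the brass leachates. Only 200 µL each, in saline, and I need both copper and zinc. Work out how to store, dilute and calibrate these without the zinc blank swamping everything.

I'll acidify now and run at 1:20, which brings 0.9% saline below 0.05% salt without diluting the zinc further than necessary.

1. I'll soak polypropylene tubes overnight in 10% nitric acid and rinse with ultrapure water. Glass, rubber, coloured caps and glove contact all add zinc.
2. Each coupon-free leachate gets 200 µL of 4% trace-metal grade nitric acid in its original tube, to recover adsorbed metal, then goes in the fridge tightly capped.
3. On Tuesday, I'll make 200 µL of that up to 2 mL with 2% acid, keeping half for reruns. I need to confirm that 2 mL covers the uptake volume.
4. Mixed standards will be 0, 0.5, 2, 10, 50, 200 and 500 µg/L in matching saline and acid, with germanium or rhodium as internal standard and a check standard every ten samples.
5. I'll use helium mode for copper-65 and zinc-66, since sodium and argon interfere at copper-63.
6. Five saline blanks go through every step, with three times their standard deviation setting the detection limit.

I'll run acid, saline and procedural blanks first to locate any zinc. Dirty acid or dilution tubes mean remaking from the reserve. If it's the saline, dilution won't help, so I'll subtract a consistent blank and quantify only results ten standard deviations above it.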